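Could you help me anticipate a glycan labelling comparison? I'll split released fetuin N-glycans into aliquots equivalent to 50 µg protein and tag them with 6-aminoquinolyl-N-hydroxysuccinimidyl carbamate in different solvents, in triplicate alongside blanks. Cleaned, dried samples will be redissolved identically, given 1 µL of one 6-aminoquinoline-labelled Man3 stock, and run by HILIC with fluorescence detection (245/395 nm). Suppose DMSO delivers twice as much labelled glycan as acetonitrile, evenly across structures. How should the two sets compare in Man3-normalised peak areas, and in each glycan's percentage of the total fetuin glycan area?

The straightforward expectation is that every Man3-normalised peak area doubles with DMSO while the percentage profile stays the same. Man3 is added already labelled and after cleanup, so it corrects for injection and detection differences without cancelling the difference in labelled glycan delivered. In the percentages, each peak and the fetuin total both double, so the factor cancels.

Could that be upset if Man3 fluorescence were not proportional to its amount? That would matter if you varied the amount of standard or used its response to calculate absolute concentrations. Here, every sample receives 1 µL of the same stock in the same final volume, so Man3 sits at the same point on its response curve throughout. It also elutes ahead of the large sialylated fetuin glycans, under the same conditions in every run, and the labelling solvents have been removed. Any peculiarity in its response, including a difference in brightness between the two tags, is a common factor that drops out of the comparison between solvents.

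The straightforward expectation therefore holds. The DMSO samples should show about twice the normalised area for each glycan and for their sum, while each glycan's percentage of the fetuin total, excluding Man3, should agree within replicate scatter. A glycan with a normalised area of 1.5 and a 30% share in acetonitrile would give about 3.0 and still 30% in DMSO.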